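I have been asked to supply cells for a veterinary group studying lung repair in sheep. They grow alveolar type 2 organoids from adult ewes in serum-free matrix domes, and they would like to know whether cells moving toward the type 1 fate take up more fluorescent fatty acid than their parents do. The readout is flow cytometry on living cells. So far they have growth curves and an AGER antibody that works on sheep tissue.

My cells must survive dissociation. Withdrawing Wnt activators and growth factors during LATS inhibition can make adult human organoids unhealthy and hard to separate intact, and AGER comes up without withdrawal. So I'll keep their complete expansion medium and add TRULI, starting at 10 µM, for seven days. I expect a mixed, mostly transitional culture needing up to thirty minutes in TrypLE, checked every four. Since I'm extrapolating from human cultures, I'll first compare both media on spare domes, counting live AGER-positive singlets.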